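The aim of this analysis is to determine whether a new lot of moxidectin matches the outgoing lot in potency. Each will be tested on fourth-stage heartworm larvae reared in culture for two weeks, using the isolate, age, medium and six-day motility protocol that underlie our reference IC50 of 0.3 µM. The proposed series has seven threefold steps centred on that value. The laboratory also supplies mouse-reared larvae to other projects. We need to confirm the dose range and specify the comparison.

Motility curves come from counting immotile larvae at each dose, and their position depends on how the larvae were reared. Moving from cultured to mouse-reared larvae raises the moxidectin IC50 more than a hundredfold and calls for a preliminary test at much higher doses. Here, both lots will meet larvae cultured exactly as for the reference value, so that value remains the right centre. We will run the proposed series for both lots in parallel with matched vehicle controls, and report the ratio of their IC50s with its confidence interval.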